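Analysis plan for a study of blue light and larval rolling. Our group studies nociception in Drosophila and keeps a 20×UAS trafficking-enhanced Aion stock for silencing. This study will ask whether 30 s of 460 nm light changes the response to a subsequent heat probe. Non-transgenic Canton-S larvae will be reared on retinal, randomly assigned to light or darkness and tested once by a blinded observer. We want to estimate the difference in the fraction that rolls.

The dark group will serve as the reference. An unlit reference is misleading when larvae express enhanced Aion from 20×UAS, which impairs nociceptive behaviour before activation, on the evidence of one readout in one neuron pair. The animals in this study are non-transgenic, so they contain no Aion to conduct in darkness, burden their cells or respond to stray light. We will test each larva once as planned, compare the groups with Fisher's exact test, and report the difference in rolling proportions with its 95% confidence interval.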